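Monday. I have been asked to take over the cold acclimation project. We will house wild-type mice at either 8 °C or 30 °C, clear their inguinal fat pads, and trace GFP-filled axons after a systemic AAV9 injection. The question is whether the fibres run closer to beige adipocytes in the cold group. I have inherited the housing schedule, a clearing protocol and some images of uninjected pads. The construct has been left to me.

Most people would reach for hSyn1 to keep the adipocytes dark, and that was my first thought. But here it can leave TH-positive and CGRP-positive axons dark too, so I would be tracing a small, unrepresentative remainder. I cannot argue from the synapsin in these nerves, because the promoter fragment need not behave like the native gene. Nor will anti-GFP bring them back.

Coverage has to come first, then. CAG reaches both classes but buries them in glowing fat cells. EF1α reaches both with less clutter, so I will use AAV9-EF1α-GFP, 1e12 vector genomes retro-orbitally, and collect at four weeks. Identity will come from TH and CGRP counterstains, remembering that some sensory fibres also carry TH. I will trace only segments away from green cells. If we later want sensory fibres alone, I can use a Cre-dependent version in Nav1.8-Cre mice.

How sure am I? Support is thin, and experience varies between groups. My first job is a pilot with saline controls, scoring the GFP-positive fraction of each class in bundles, around vessels and in parenchyma.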